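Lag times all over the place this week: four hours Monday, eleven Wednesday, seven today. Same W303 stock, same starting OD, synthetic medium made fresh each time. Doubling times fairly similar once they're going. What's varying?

My bet is the state of your starter, since variable lag with a steady doubling time usually comes from the inoculum.

1. Starter age is likeliest, because lag lengthens with time spent past glucose exhaustion. Use a log-phase starter at OD 0.4 to 0.8, grown in the same medium.
2. The live fraction may differ, especially from old plates, and OD counts dead cells. Check with methylene blue and use a streak under a week old.
3. The transfer may vary, through cold medium or time spent in water. Prewarm to 30 °C and inoculate promptly.

To confirm, put log-phase and saturated starters into one batch of medium. If log-phase starters still vary between days, compare medium pH and heating, and switch to one filter-sterilized batch. Setting up three starter dilutions each evening usually leaves one ready by morning.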